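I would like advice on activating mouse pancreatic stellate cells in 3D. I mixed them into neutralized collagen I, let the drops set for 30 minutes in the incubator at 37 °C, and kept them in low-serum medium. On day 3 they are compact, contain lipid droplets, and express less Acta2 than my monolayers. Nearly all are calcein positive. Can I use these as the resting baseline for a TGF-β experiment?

Yes, go ahead. Compact stellate cells can be mistaken for resting cells when radical crosslinking, such as LAP with 405 nm light, has actually left them dying. Your collagen set through neutralization and warming, so that source of injury is absent and antioxidant pretreatment is unnecessary. The staining, lipid droplets and lower Acta2 support a living, relatively quiescent population.

Assign matched gels to TGF-β or vehicle, keeping serum constant. After about 48 hours, compare cell shape and Acta2 and Ctgf expression, and repeat with independent cell preparations.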